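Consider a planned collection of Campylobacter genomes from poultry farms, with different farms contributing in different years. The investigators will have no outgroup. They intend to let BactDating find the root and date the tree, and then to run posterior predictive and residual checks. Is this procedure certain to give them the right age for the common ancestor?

Under a strict clock with rate r, a branch lasting t years carries a Poisson number of substitutions with mean rt. A tip sampled at time s therefore lies an expected distance r(s − T) from a root dated T.

Those distances depend on the root's position. Moving it reverses ancestry along some branches, so the fitted durations can conflict with the substitution counts even under the right clock. Rooting and dating must therefore be checked together.

On simulated strict-clock trees from constant-size populations, TreeTime and rtt with node.dating misplace the root and fail diagnostics roughly 20-40% of the time. Regression's neglect of shared ancestry is one possible reason, and implementation or settings are another. BactDating, taken whole, fails about 5% of the time or less.

That supports the plan without guaranteeing the date. In simulated populations with subgroups sampled in different years, even BactDating with the correct clock can put the root decades too recently, and only the residual check flags it. These farms pose that risk, and passing never proves a date correct.

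The investigators should proceed with both checks, test residuals on posterior trees, and investigate population structure if the residuals fail.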